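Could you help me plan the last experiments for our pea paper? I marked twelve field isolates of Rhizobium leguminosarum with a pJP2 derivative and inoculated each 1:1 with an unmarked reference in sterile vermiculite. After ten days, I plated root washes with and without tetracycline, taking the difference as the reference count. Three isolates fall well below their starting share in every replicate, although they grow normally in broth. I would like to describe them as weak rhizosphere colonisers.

First measure how much of each isolate still carries the plasmid after ten days on roots. Inoculate all twelve separately without antibiotic, plate the root washes nonselectively, and patch at least 100 colonies per isolate onto tetracycline. The resistant fraction is the retention, r.

The RK2 par genes do not hold pJP2 in every wild background. Allow for trouble in roughly one isolate in four, though that estimate is tentative. Your subtraction awards every plasmid-free cell to the reference, so an equal competitor shows an index of r/(2−r). Half retention would look like a threefold disadvantage, and neither normal growth nor consistent replicates would expose it.

Where r is near 1, keep your counts. Elsewhere, identify sensitive colonies from the mixtures by strain-specific PCR or genomic fingerprinting, and reassign them. If typing is impossible, approximate the isolate's count by dividing its resistant count by r before subtracting.

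Then calculate [p/(1−p)]/[p₀/(1−p₀)] from its corrected final share, p, and initial share, p₀. Call an isolate weak only if the deficit remains, as it may well do.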